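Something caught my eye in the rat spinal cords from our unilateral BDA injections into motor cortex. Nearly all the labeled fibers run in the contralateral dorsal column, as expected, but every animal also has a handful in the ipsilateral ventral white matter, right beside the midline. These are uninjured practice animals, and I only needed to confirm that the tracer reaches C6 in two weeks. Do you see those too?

Those are normal, and almost certainly the ventral corticospinal tract. In rats, a few percent of corticospinal axons stay uncrossed at the pyramidal decussation and descend beside the ventral median fissure, so a handful per section is just what BDA should show. If the dorsal column is well labeled at C6, your two weeks is enough and you can go ahead.

If injuries come next, remember that a dorsal column lesion or dorsal hemisection spares these fibers, and their sprouting below the lesion can be mistaken for regeneration. Count them in a few C6 sections now, normalized to labeled axons in the medullary pyramid if you kept the brainstems, and your practice animals will double as an uninjured baseline.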